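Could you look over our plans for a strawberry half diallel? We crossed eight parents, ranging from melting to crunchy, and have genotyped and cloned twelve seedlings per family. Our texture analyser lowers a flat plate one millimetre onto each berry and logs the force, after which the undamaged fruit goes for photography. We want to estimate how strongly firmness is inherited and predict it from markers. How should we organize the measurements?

Your plate loads skin and flesh together, although some loci push those tissues in opposite directions. That may explain why such readings can capture much less genetic variation than hand scoring. After the analyser and camera, have jointly trained assessors rate skin by thumb rub (1 very fragile, 9 very strong) and flesh by gentle squeeze (1 very soft, 9 very firm). Analyse these as two primary traits, correcting for scorer and harvest day. Few settings have been examined, so test your analyser too, and let it take over only if it equals their heritability and cross-validated predictive ability.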